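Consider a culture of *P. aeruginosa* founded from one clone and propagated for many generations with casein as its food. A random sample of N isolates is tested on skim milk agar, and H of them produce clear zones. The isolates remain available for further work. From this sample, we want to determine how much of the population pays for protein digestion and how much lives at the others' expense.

A zone appears when an isolate secretes enough endoprotease, chiefly LasB, under the control of LasR. Growth on casein additionally requires the aminopeptidase PaAP, controlled by both LasR and RpoS. Because both enzymes are shared, losing either regulator permits cheating, but only losing LasR removes the zone.

Thus H = C + R + I, where C counts cooperators, R counts rpoS-type cheaters and I counts intermediates, often with partial LasR function. H/N overstates cooperation, and R/N alone can be about one quarter.

Separating three terms takes two more observations. Adenosine use tests LasR but cannot distinguish R from C. That requires N-acetyl-L-glutamate (NAG), which rpoS mutants fail to use as their sole nitrogen source.

Accordingly, test all N isolates at 37°C against wild-type, lasR and rpoS references. Use 4% skim milk in quarter-strength LB agar for 18 hours, 0.1% adenosine as sole carbon in M9 agar for 48 hours, and 0.5% NAG plus 0.5% sodium pyruvate in ammonium-free M9 agar for 24 hours. Borderline growth scores as none.

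Among zone formers, NAG failures give R, those failing adenosine alone give I, and those passing everything give C. Isolates failing both milk and adenosine give L if they grow on NAG and D otherwise. After retesting leftover patterns, we obtain:

Cooperator frequency = C/N

Cheater frequency = (R + L + D)/N

The fraction I/N is stated separately.

This derivation assumes that NAG growth tracks RpoS, a link supported only by limited PAO1 work. Errors can hide within C, so sample every class for verification. Check uncertain and positive isolates in liquid NAG for 18 hours from OD600 0.05, where nulls scarcely grow and wild type passes 1. Sequence rpoS, lasR and psdR. Finally, measure m = ln(final CFU/initial CFU)/time over 24 hours on casein. A true cheater has low m in isolation, yet a higher m than a psdR-matched cooperator when marked and mixed with it at 1:99.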